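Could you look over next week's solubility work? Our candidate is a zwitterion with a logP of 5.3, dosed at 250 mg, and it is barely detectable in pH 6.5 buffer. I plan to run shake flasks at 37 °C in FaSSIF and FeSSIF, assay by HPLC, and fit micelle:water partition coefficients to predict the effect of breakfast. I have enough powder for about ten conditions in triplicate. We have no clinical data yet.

Spend eight conditions comparing media with and without added lipids. Standard recipes lack oleic acid, which can halve fasted solubility and move fed solubility either way with pH. Your plan could therefore overpredict fasted exposure and understate breakfast's effect. This rests on one compound, so measure the direction for yours.

1. Prepare fasted medium with 3 mM taurocholate and 0.75 mM phosphatidylcholine, and fed medium with five times each.
2. Make matching versions containing oleic acid and cholesterol, at 0.53 and 0.027 mg/mL fasted, and 6.5 and 0.72 mg/mL fed.
3. Measure both fasted media at pH 6.5 and both fed media at pH 5, 6.5 and 7, recording final pH.
4. Fit S = S0(1 + Kn·B/W) + Si(1 + Ki·B/W). S0 and Si are neutral and ionized aqueous solubilities, Kn and Ki their coefficients, B is bile salt molarity, and W is 55.6 M. Because this ignores lipid composition, fit the standard and supplemented pairs separately, using fasted pH 6.5 and fed pH 5. Check residuals at every pH.
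5. Simulate both prandial states with each set, varying your uncertain S0. Report both, provisionally preferring the supplemented set.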